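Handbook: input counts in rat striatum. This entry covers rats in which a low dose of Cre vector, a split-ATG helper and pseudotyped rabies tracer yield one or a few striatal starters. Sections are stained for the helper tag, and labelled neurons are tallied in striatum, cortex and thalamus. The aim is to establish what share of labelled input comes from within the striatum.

1. Inject several rats identically but omit Cre, matching survival time because labelling accumulates. Even this helper can leak TVA, producing tag-negative false inputs that rival one starter's local count.
2. Confirm that control cortex and thalamus are unlabelled, since the artefact should stay near the injection.
3. Subtract the mean control count from striatal counts only, then calculate shares. Raw tallies exaggerate the striatal contribution.
4. Repeat with the highest control count, because background varies between rats. Keep every rat, and report only conclusions that survive both subtractions.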